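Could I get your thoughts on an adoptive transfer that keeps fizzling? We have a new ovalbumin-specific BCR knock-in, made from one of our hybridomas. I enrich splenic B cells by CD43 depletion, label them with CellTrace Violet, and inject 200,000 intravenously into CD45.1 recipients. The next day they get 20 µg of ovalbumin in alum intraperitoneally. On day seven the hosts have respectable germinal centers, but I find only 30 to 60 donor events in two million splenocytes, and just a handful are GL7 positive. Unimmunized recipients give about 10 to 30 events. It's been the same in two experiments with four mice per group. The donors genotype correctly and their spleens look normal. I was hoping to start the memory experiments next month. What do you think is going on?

My best bet is that too few donor cells bind ovalbumin well enough to compete with the host. Genotyping doesn't establish specificity, and the host germinal centers show that immunization worked. Your engraftment also looks low, since a 5% take would give roughly 200 events without immunization.

- Stain donor B cells with titrated monomeric ovalbumin and tetramers, alongside wild type. If few bind, suspect light chain editing or poor expression. Sequence the expressed chains and transfer by number of binders.
- If most bind only tetramer, the receptor is probably weak. Immunize with multimerized ovalbumin, and check the Fab's binding kinetics against native protein, since hybridoma ELISAs can select for denatured antigen.
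- Count donors on days one and seven without immunization. Poor initial recovery suggests handling or injection losses, so check viability and compare unlabeled cells. Later disappearance suggests rejection or anergy, so check strain background and surface IgM, and backcross if needed.

Do the stain first, then transfer one million binders and compare ordinary with multimerized ovalbumin. Read CellTrace dilution on day four and germinal centers on day seven. Gate on CD45.2 positive, CD45.1 negative cells, because responders lose the dye.

If they divide but still lose out, try hosts with an irrelevant BCR, such as MD4. Hold the memory experiments until donor germinal centers are reproducible.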